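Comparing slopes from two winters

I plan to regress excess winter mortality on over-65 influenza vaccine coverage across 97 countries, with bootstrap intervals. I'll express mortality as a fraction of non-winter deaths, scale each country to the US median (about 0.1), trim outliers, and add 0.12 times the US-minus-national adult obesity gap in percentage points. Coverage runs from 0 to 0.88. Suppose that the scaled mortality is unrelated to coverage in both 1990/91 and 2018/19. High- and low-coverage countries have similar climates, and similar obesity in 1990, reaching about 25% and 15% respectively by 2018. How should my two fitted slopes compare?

Because scaled mortality is unrelated to coverage, any systematic slope must come from the term added afterwards. Climate could otherwise confound the comparison, but it is similar across coverage groups.

In 1990/91, obesity is also similar, so the correction shifts both groups equally. By 2018/19, high-coverage countries are 10 percentage points more obese, so their adjusted mortality falls by 0.12 × 10 = 1.2 relative to low-coverage countries. The US value cancels. This shift is twelve times the typical mortality value of 0.1, and even a one-point gap would exceed that value. Trimming beforehand cannot remove it, and bootstrapping will simply reproduce it.

The 1990/91 slope should therefore be near zero and the 2018/19 slope strongly negative, roughly −2 per unit coverage if the groups differ in coverage by about 0.6. This will resemble an emerging vaccine benefit, but it is produced by the correction. The coefficient's units need checking, since applying it to obesity as a fraction would give a shift of only 0.012. Both winters should be refitted without the fixed adjustment, and then with obesity as a covariate whose coefficient is estimated from the data.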